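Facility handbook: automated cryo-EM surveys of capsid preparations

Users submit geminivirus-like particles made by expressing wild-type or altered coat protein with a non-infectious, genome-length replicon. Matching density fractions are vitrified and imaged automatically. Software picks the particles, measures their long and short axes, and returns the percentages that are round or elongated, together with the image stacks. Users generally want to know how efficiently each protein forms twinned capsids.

Elongated picks arise both from fused geminate capsids and from doubles, in which two isometric shells sit together, probably sharing one DNA molecule. With full-length DNA, a protein incapable of fusing its shells can still produce many doubles. They collect in the usual density fraction and pass a simple shape filter, so the software may report normal assembly for a completely defective protein.

1. Require a wild-type control from the same expression system and DNA length, with no coat protein expressed from the replicon. Expressed wild type makes doubles and singles too, whereas natural virions are almost all geminate.

2. Match purification and freezing conditions, because doubles seem to split easily and handling could shift the counts.

3. Sort pairs by the contact between their lobes, since this is the decisive feature. In side views, accept only a straight line across the full width as geminate (G). Two rounded edges without that line indicate a double (D). Establish criteria on wild type and conceal sample identities.

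4. Keep singles (I) and ambiguous views in separate bins, because a tilted pair in ice can hide its junction or resemble one shell.

5. Compare two-dimensional class averages with a known geminate structure when individual images are too noisy. Reconstruct in three dimensions if doubt remains.

6. Return G/(G + D + I) and G/(G + D), which distinguish overall efficiency from fusion among pairs. For zero geminates in n scored particles, give an approximate 95% upper bound of 3/n.

7. For begomovirus proteins, request half-length DNA preparations as a cross-check. Singles alone suggest a defect when wild type makes geminates. Other genera may yield nothing with such DNA.

8. Report a disrupted interface if the variant has only doubles and singles while the control has geminates. These criteria come from limited negative-stain evidence and are unvalidated, so first verify that they separate the classes in your vitrified control.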